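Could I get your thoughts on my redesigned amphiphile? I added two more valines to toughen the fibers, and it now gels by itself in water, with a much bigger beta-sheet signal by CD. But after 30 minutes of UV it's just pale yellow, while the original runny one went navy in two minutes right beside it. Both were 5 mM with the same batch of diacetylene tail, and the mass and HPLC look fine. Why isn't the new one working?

The extra valines have most likely locked the diacetylenes into the wrong geometry. Polymerization needs neighbors about 4.9 Å apart and tilted near 45 degrees, and stronger, often more twisted beta-sheets can prevent that. Pale yellow suggests short or badly twisted conjugated chains, so more UV is unlikely to help. Your control and analytics largely clear the lamp and tail.

There are two versions of this problem:

1. The sequence itself favors the wrong packing. Try blending it with the original at 10, 25 and 50 mol% new material, mixing in HFIP and drying before adding water. This may give you both gelation and color.
2. It gels so quickly that poor packing gets trapped. Dissolve it at 1 mM at a pH where it's fully charged, heat to 80 °C, cool slowly, then gradually bring portions to pH 5, 7 and 9, since charge also affects packing.

Run both on small aliquots, alongside the new compound treated with HFIP alone, and give each two minutes of UV. If the pure compound turns blue after either treatment, the problem was trapping or pH. If only blends do, blame the sequence, remembering that the original could be polymerizing separately.

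For a redesign, add just one valine, swap those nearest the tail for alanine, or insert a glycine spacer there, and choose by color under UV rather than CD or gelation. You could also keep the original, since it already polymerizes well, and set 10% multiarm PEG around it at its current pH before irradiating. Gelling it with salt or a pH change could spoil its packing too, so check the color on an aliquot first.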